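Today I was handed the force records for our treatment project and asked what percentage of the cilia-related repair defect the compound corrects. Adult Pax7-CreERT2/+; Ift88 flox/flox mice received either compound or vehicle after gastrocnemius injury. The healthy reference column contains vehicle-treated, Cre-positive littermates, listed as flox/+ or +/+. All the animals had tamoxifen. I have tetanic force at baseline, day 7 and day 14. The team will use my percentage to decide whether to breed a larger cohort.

The number they want is (treated knockout − vehicle knockout)/(reference − vehicle knockout). Everything therefore depends on whether the reference represents normal repair, and I doubt that it does. The flox/+ animals lost one Ift88 allele in their stem cells, which can cost them both cilia and regenerative capacity.

If they form a fraction p of that column and carry a fraction h of the full defect, my denominator is multiplied by (1 − ph). The rescue is then inflated. Supposing p is 2/3 and h is 0.5, a compound that closes two thirds of the real gap would appear to close all of it.

So I will first rebuild the reference from the Cre-positive +/+ mice alone and give the heterozygotes their own column. Next I will scale every reading to that mouse's baseline and calculate the rescue separately for each day, with an interval that reflects variation between animals. I cannot substitute 100% of baseline for the reference, because healthy mice may still be recovering.

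Then I will estimate h from the vehicle groups as (reference − heterozygote)/(reference − knockout). Its size is poorly established, so I should not correct the old column with a guessed value. Nor will I restore the pooling just because a small comparison fails to reach significance.

For a direct check, I will request about 20 uninjured fibers per mouse from at least four mice of each genotype, stained for PAX7, FOP and detyrosinated tubulin. FOP persists without a cilium, so I need to see shafts. I will tally absent, under 1 µm and longer cilia as percentages per mouse.

Finally, I will size the next cohort at n ≈ 16(SD/difference)² per arm, for 80% power at 5% significance. Our flox/+ intercross, with one Cre allele between the parents, needs about 8n pups to supply n of each required genotype. Two knockout arms will take about 16n.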